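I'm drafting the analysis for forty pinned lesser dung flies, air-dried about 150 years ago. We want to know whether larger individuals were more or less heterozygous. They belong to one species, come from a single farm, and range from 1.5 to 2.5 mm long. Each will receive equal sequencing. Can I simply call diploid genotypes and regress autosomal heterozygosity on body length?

Your predictor may also have influenced how well each sample was preserved. Anything left to dry keeps degrading until it finishes, and bigger things probably finish later. Data quality can then decline along the very axis being studied.

If your long flies end up thinly covered, you will often see only one of their two alleles and could conclude that large flies were more inbred. Damaged bases mistaken for variants could distort the slope the other way.

In pinned Drosophila, it can be the larger sex, the females, that gives weak genomes, while 1 mg males do well. Slow drying is a guess at the reason, and other labs' findings are mixed, so check whether your species behaves this way.

Sequence shallowly first and plot insert length, mapped fraction and duplication against body length within each sex. Meanwhile, keep most of your reserve for the large flies. Top up genomes below 10× depth or 80% breadth if unique molecules remain. Any that stay weak support only one allele per site, so leave them out of this regression. For the rest, exclude singletons, downsample to equal depth, and use sites covered in every fly.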